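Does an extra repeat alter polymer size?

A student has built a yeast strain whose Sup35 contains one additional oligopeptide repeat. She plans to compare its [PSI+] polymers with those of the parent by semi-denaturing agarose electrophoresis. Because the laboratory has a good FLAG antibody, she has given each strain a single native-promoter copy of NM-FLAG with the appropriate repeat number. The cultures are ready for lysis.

She should first retrieve the strains she had before adding NM-FLAG. That fragment becomes part of the polymers being measured and can cancel a mutation's effect on their size, despite her care over dosage, promoter and repeat number.

The essential gel compares those original strains at equal protein levels, with detection by anti-Sup35. Her conclusion about the extra repeat must rest on these lanes.

If she still needs FLAG, she should insert it between the M and C domains of a full-length copy of each allele. Running this pair alongside the originals will show whether any shift keeps the same direction and about the same size. Only then is the tag acceptable.

A faint or missing shift deserves a second assay. She can treat untagged cells with 3 mM guanidine hydrochloride for about 12 hours, wash it out before curing occurs, and count seeds as they recover. With conversion unchanged, delayed recovery, bigger polymers and extra soluble Sup35 point to poor fragmentation.

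Masking has narrow support, and small repeat changes can behave alike with or without NM. Her untagged lanes will settle this case.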